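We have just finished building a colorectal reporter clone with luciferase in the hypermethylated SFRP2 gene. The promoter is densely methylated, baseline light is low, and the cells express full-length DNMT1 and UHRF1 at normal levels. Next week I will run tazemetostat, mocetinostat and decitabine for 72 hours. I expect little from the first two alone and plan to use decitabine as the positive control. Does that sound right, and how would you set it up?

Your expectation is sound. Strong responses to EZH2 or class I HDAC inhibitors at a still-methylated promoter become a concern when DNMT1 is scarce and truncated, probably because it then recruits repressors poorly. Your cells make normal amounts of the full-length protein, so that concern does not apply. The usual reading holds: a densely methylated gene generally needs demethylation before it can be substantially expressed.

Go ahead with decitabine as the positive control. Use a dose series, and seed the cells sparsely enough to keep dividing, because the drug must be incorporated during DNA replication. Reasonable starting concentrations for the others are 1 µM tazemetostat and 300 nM mocetinostat. Include replicate vehicle wells and a viability readout, then divide treated signal by vehicle signal.

Expect marginal or modest changes with the two histone-directed drugs and a clearer rise with decitabine, perhaps severalfold, although the size depends on the locus. For later plates, choose the decitabine dose that gives a reproducible increase with acceptable viability.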